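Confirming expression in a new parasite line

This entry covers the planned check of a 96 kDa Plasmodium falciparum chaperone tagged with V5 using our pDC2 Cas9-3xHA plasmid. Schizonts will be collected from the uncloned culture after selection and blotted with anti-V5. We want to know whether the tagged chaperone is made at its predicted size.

1. Compare the antibody with the plasmid map. Lingering Cas9-3xHA gives bands near 168 and 95 kDa that can imitate a target on anti-HA blots. This Cas9 has no V5, so anti-V5 detects neither.
2. Load equal amounts of edited and untransfected parental schizonts. The parent reveals the antibody's background and is the only negative control needed here.
3. Probe both lanes together so that their signals are comparable. Accept a band near 96 kDa that appears only in the edited line as the tagged chaperone.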